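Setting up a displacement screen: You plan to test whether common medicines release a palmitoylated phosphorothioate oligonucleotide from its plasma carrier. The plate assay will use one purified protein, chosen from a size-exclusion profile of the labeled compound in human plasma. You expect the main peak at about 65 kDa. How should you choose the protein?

Identify the carrier first, because choosing albumin by size could mean screening the wrong protein. A 60–80 kDa peak can survive in albumin-knockout mouse plasma, possibly on histidine-rich glycoprotein or transferrin. Rank these, albumin and lipoproteins by binding-site concentration over Kd. Then profile normal and fully albumin-depleted plasma together, with free-probe and unconjugated controls. Choose albumin if removal shifts the peak and add-back restores it. If the peak stays, keep albumin on the list, deplete and restore the other candidates, and build the screen around what those tests identify.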